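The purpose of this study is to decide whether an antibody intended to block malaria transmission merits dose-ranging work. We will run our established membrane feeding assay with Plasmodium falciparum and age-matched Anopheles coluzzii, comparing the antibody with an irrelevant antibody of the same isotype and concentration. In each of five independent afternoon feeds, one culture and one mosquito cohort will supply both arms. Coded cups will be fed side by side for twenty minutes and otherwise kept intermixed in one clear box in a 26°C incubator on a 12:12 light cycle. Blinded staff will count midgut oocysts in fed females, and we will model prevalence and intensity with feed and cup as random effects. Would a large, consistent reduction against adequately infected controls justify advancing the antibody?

Oocyst numbers vary widely with gametocyte quality and mosquito condition, so an apparent reduction could arise if the arms drew on different material. Here each feed supplies both arms from one culture and one cohort, which makes that variation common to the comparison. Time of day can also influence mosquito physiology and infection, but the cups feed together and share the same light cycle. Any gradient of light or temperature within the clear box would fall across intermixed cups and add noise without consistently favouring one antibody.

A second possibility is that adding immunoglobulin impairs infection or feeding nonspecifically. The irrelevant antibody matches both isotype and concentration, so general protein effects should appear in both arms. Counting only fed females prevents a refusal to feed from being scored as protection, and coding removes the opportunity for expectations to influence the counts.

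Statistical confidence could be exaggerated because mosquitoes sharing a cup are not independent and a few may carry most of the oocysts. Including feed and cup as random effects addresses the clustering, while examining prevalence alongside intensity shows whether more mosquitoes escape infection altogether. Five feeds would estimate a small effect poorly, but a large reduction recurring across independent cultures is hard to attribute to chance. Adequately infected controls also exclude failed feeds as the explanation.

The remaining question is whether oocysts are a sufficient endpoint. A mosquito with only a few can still become infectious, and laboratory infections are often heavier than natural ones, so the percentage reduction will not translate directly into field efficacy. Nevertheless, sporozoites come only from oocysts, and the present decision requires only evidence of specific activity at one concentration. Establishing potency is the purpose of the next stage.

Yes, a large, consistent reduction under these conditions would justify advancing the antibody to dose-ranging work, with high confidence that the activity is real. The study should proceed as designed.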